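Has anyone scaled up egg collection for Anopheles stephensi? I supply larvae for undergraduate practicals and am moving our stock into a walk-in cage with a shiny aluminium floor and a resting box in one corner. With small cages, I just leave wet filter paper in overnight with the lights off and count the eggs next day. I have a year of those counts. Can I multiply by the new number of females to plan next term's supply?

Check where the eggs land first. In big cages with reflective floors, Anopheles gambiae left in darkness often lay on the floor, probably because it passes for water. Bench yields can then overpredict your harvest. The fix is a dim light aimed at the dish all night. That comes from one facility's experience with gambiae, so test it on stephensi.

Two or three days after feeding, cover a wet sponge with filter paper in a 16 cm dish and leave it by the resting box before dusk. Point a cool lamp at it, barely bright enough to pick it out, and make sure it stays powered when the room lights go off.

Alternate lit and unlit collections. Each morning, count eggs in marked, previously cleaned floor squares and scale up to the whole floor. Your capture fraction is dish eggs divided by dish plus floor eggs. Keep the lowest setting that captures most of them, or try matte flooring if none does. Then check hatching in about 200 eggs after three days, and plan your classes from those yields.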